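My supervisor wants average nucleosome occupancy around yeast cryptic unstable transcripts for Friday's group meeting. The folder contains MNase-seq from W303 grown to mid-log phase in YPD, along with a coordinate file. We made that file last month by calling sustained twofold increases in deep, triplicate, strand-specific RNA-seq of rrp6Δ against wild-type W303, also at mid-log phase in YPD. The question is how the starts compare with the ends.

Most people would simply average over the whole file, and here so will I. That goes wrong when an inherited list includes transcripts that are not stabilised in the cells being studied, because their chromatin gets credited to the class. Our entries were selected for that very response, with sensitive data from the same strain and medium. Retesting would only repeat the selection. I will plot all of them in unscaled 500 bp windows around each end, add coding genes and stable noncoding transcripts for comparison, and make the slide.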